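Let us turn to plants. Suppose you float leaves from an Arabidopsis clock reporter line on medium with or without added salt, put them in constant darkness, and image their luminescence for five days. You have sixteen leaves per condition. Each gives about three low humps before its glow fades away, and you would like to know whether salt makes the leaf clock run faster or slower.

Your instinct is to time the peaks. But fading rhythms can change shape, shifting each landmark differently, so the same leaves can look significantly faster by one measure and significantly slower by another. So measure every leaf's period five ways: fit a damped cosine, then take the mean spacing of peaks, troughs, upward mean-crossings and downward mean-crossings. Compare salt with control separately for each, and never average the five. If the directions agree, report that direction and the range. If significant effects point opposite ways, your answer is that the effect is unresolved.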